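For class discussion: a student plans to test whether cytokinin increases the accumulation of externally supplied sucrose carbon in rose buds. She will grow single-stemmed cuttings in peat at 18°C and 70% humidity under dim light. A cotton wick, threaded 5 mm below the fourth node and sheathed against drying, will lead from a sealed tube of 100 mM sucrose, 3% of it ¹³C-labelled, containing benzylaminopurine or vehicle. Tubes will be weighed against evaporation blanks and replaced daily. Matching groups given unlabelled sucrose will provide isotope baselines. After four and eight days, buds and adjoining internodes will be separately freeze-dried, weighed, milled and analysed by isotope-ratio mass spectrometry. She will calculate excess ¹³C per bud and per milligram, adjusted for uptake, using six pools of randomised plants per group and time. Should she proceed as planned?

The most plausible route to a false result is that cytokinin changes how much solution a plant draws from the wick. Benzylaminopurine can increase transpiration, so treated buds might contain more label simply because more entered the stem. However, she measures uptake by weight, corrects for evaporation and adjusts for it. Analysing the adjoining internode also helps her distinguish a general rise in delivery from a gain particular to the bud.

Growth could also complicate the reading. A bud released by cytokinin gets bigger, so it may hold more label in total while diluting it with unlabelled carbon. Reporting excess ¹³C both per bud and per milligram exposes that pattern. Some label will be respired, and some sucrose will be split or converted before it arrives, neither of which her baselines would reveal. Those processes would matter for a claim about total import or transport of intact sucrose, but her question concerns accumulated carbon, which is what the instrument measures.

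The label might seem too dilute, but the arithmetic is reassuring. Assuming uniform labelling, if just one percent of bud carbon came from the feed, enrichment would be roughly 0.03 atom percent, or around 27 per mil, far above ordinary analytical error. Pooling helps provide enough tissue from dormant buds, and the matching unlabelled groups cover any hormonal effect on natural isotope abundance. Refixation of respired label by neighbouring plants should be negligible after dilution in room air. Microbes or wound sealing could impair feeding over eight days, but daily replacement limits growth in the tubes, weighing would reveal blockage, and the day-four harvest gives an earlier comparison.

I am fairly confident that these risks are either small or already covered, so she should proceed as planned. A higher adjusted excess in treated buds would support the conclusion that cytokinin increases their net accumulation of supplied sucrose carbon under these conditions, whether it acts directly on the buds' uptake or by making them grow.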